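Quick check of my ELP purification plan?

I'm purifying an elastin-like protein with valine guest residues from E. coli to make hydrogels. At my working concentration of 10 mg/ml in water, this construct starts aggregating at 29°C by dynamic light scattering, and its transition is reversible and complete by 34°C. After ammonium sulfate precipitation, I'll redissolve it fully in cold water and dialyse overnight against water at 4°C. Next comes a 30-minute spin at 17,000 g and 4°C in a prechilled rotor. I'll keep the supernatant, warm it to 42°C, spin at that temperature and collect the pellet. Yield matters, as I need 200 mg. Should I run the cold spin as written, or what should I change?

We would lose protein in the cold spin only if it were aggregated at that point, so the number that matters is our distance from the transition. At 10 mg/ml in water, the onset is 29°C and we are spinning at 4°C, which leaves 25 degrees of margin. Something would have to use up nearly all of that to put our product in the pellet.

Leftover ammonium sulfate is the strongest candidate, because it lowers the transition temperature sharply. Our 200 mg occupies about 20 ml at working concentration. If a few millilitres of wet pellet bring that to several hundred millimolar salt, overnight dialysis against a couple of litres takes it down to the order of ten millimolar or less. That is worth a few degrees at most. We will also have dissolved everything in the cold before dialysis, when the salt is at its highest, so removing salt only moves us further from trouble.

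Concentration could be higher than in the light scattering measurement, but the transition depends roughly on its logarithm, and even a severalfold increase should cost only several degrees. Rotor warming is similarly small in a prechilled, refrigerated run of half an hour. Nor should we expect aggregates to persist from the precipitation, since the transition is reversible and the sample has all night to equilibrate. Dissolved chains barely sediment at 17,000 g, so the pellet should be debris and denatured host protein.

On the warm side, 42°C is eight degrees beyond completion of the transition, and we are holding that temperature during the spin, so the coacervate should not redissolve. Modest dilution during dialysis would raise the transition only slightly, and any residual salt pushes it the other way.

Let's run the cold spin as written, keep the supernatant and collect the pellet at 42°C. I am confident the protein will stay soluble at 4°C, and nothing needs changing.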